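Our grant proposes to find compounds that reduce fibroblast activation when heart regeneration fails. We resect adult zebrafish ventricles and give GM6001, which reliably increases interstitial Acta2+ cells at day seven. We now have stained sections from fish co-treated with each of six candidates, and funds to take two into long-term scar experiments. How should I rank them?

Most people would first pick the two compounds that bring Acta2 counts closest to vehicle levels. That could reward an effect on an entirely different cell type, because the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter. It could also discard a useful compound, since fibroblasts in resected zebrafish hearts turn on postnb and fn1a/b without detectably turning up acta2.

I would proceed as follows.

1. Repeat the treatments in a col1a2 or tcf21 reporter line. Collect vehicle, GM6001-only and co-treated hearts on days three and seven, with uninjured hearts as a baseline.
2. Label Acta2, nuclei and an endothelial marker such as fli1a. Endocardium transcribes col1a2 too, and endothelial cells make up nearly half the uninjured ventricle, whereas epicardium and fibroblasts together make up only 1–2%.
3. Verify the stain in vascular smooth muscle and set vessel-associated Acta2+ cells aside. Assign approximately 650 cells per heart to reporter-only, Acta2-only, double-positive and negative classes.
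4. Divide the double-positive count by the total Acta2+ count. A value near zero is likely and would mean that your original readout says little about fibroblasts. Confirm it by lineage tracing or a second marker, in case the reporter misses cells.
5. Measure fibroblast abundance and, by in situ hybridisation, postnb and fn1a/b within fibroblasts. Rank the candidates by reductions in these measures relative to GM6001 alone. This step should decide where the money goes.
6. Measure collagen directly in the follow-up, since fibroblasts may contribute to scar without Acta2.

In the grant, call the stained cells "interstitial Acta2+ cells of undetermined identity", explain why they do not demonstrate activation, and leave out "myofibroblast-like". Existing co-staining evidence extends only to one inhibitor, one reporter and the first week, so check overlap for every drug combination.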